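Anyone validating a fluorescent reporter mouse would naturally take overlap with antibody staining as proof that the right cells glow. However, some reporters retain a scrap of the native protein, which the antibody binds. The signals then match wherever the reporter appears. A check that feeds on the first test's output will approve its errors too.

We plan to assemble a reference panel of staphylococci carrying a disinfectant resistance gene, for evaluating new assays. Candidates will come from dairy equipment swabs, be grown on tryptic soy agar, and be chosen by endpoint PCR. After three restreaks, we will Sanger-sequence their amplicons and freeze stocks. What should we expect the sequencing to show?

Here too, the check consumes the output under examination. The amplicon stands where the reporter did, and sequencing recognises it as the antibody would. Expect near-perfect matches from carriers and from noncarriers accompanied by trace template, which can remain after five colony passages. A panel containing the latter would make sound assays appear to miss the gene.

Even a repeatable, matching band is insufficient evidence of carriage. Before accepting a strain:

1. Extract DNA from an early, purified culture.
2. Run replicate target and *tuf* qPCRs with quantified standards, a noncarrier and an extraction blank.
3. Retain strains with roughly one or more target copies per *tuf* copy. Reject those around 0.001 or below, and retest separate colonies from intermediates.
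4. Genome-sequence representatives, requiring recognisable flanks and depth at least comparable to the chromosome's.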